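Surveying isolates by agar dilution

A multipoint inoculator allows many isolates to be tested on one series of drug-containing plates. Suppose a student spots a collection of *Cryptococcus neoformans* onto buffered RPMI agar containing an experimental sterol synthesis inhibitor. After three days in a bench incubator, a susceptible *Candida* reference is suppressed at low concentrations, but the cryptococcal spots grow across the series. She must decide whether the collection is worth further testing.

Her plates describe susceptibility only at the CO2 level of room air. In tissue, at roughly 5% CO2, *C. neoformans* remodels its membranes and can be considerably more sensitive to lipid synthesis inhibitors. Adding isolates would leave this gap untouched.

She should pour two matching twofold series, including drug-free plates, without serum or Tween 80, which supply fatty acids. After spotting both from the same suspensions, she should incubate one in air and one in 5% CO2, in vented dishes at 35°C for 72 hours. Each MIC is the lowest concentration preventing visible growth, provided that the corresponding control grew well and the agar's pH held.

The air MIC divided by the CO2 MIC measures the shift, and a repeatable value of at least four is persuasive. The species stays in the program if its CO2 MIC nears the reference value, and loses priority if neither series inhibits it. Evidence for new inhibitors is sparse and comes from broth, so she should confirm her finding by microdilution in both atmospheres.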